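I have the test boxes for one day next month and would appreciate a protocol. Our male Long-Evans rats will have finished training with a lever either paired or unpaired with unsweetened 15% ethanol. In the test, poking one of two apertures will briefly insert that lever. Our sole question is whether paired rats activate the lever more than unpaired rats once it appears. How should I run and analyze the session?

Your single day is enough. Repeated testing matters when the question is whether an ethanol cue reinforces a new response. In these rats, preference for the active aperture can be missed at first and appears only in some later sessions, among the sign-trackers that engaged the lever in training. Your outcome is activation of the earned lever, and on that measure paired rats exceed unpaired rats from the first test, even without a detectable aperture preference.

1. Before testing, name lever activations per rat as the primary outcome and paired versus unpaired as the comparison. Decide how you will report animals that never earn the lever.
2. Remove the fluid port, mount the lever in its place and fit an aperture on either side. Balance the active side within each group.
3. Confirm that every box registers lever deflections, and mix the groups across boxes and running order. Give no ethanol.
4. Program a 2.5-second lever presentation for each of the first three active pokes, followed by a variable-ratio 2 schedule. Inactive pokes should have no consequence.
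5. Time 30 minutes from the first active poke. Stop at 60 minutes if a rat makes none.
6. Save activations, presentations earned and pokes at both apertures.
7. Compare the groups with the rat as the unit of analysis, using a method suited to counts, and give the difference with its confidence interval. Also report activations per presentation, since rats that earn more presentations have more chances to respond.
8. Results with these cues vary from lab to lab, so plot the individual rats to check how clearly your own groups separate.

Describe greater activation in the paired group as attraction to the cue, since this measure doesn't establish that the cue reinforced poking. Attraction is what you are asking about, so go ahead with the one session.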